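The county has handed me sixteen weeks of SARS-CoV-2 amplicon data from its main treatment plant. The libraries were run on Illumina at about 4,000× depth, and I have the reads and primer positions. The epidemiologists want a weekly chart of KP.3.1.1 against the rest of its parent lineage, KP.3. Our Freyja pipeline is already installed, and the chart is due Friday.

What worries me is how close these two are. Freyja gives each lineage one barcode, but residents shed genomes with extra mutations, some shared with neighboring lineages. The fit can explain those by moving abundance to the wrong lineage. My 4,000× won't help, and every bootstrap replicate would inherit the same mismatched references.

So I need to fit individual haplotypes before adding anything up. I'll give WEPP the reads, primers, reference genome and a complete, lineage-labeled mutation-annotated tree spanning these weeks, inferred ancestors included. It places reads by parsimony, selects well-supported candidates and fits their proportions to the allele frequencies. It then merges haplotypes below 0.5% into their nearest candidates, adds close neighbors and refits.

Only then will I total KP.3.1.1, with its aliased descendants, and the remainder of KP.3. If indistinguishable haplotypes straddle that boundary, I'll have to pool the two.

Before Friday I'll also inspect poorly explained alleles and compare the curve with local clinical proportions, allowing about a week's lag.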